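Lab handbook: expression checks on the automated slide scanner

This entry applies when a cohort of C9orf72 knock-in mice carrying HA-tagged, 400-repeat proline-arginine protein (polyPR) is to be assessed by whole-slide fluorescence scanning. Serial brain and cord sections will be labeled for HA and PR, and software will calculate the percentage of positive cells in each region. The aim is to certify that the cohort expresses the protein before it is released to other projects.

Never fail a cohort on scanner counts alone. The software can only count what the antibodies reveal, and polyPR can go unseen by both stains in mice that express it and later lose motor neurons. This is documented in one heterozygous line at six months, with the cause still undetermined.

1. Set aside unfixed brain or cord from every animal being scanned. Expression needs a test that does not rely on sections, and using the same mice removes age as a difference.

2. Homogenize in RIPA with 2% SDS and inhibitors, and sonicate. This extracts and denatures the protein.

3. Centrifuge at 13,000g for 20 minutes at room temperature and keep the supernatant. SDS can precipitate in the cold.

4. Run a Meso Scale Discovery sandwich immunoassay with anti-PR PR32B3 at 2 µg/ml on both the capture and detection sides. This step supplies the evidence that a blank scan cannot. It finds polyPR at three months, although superiority to same-age staining is unproven.

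5. Put wild-type and glycine-arginine (polyGR) knock-in lysates on the plate. The first defines background and the second exposes cross-reaction.

6. Label slides with anti-HA 3F10 and PR32B3, each diluted 1:100. Scan wild-type sections, polyGR sections and, where possible, known polyPR aggregates in the same batch. If a positive control is dark, fix that stain first, since its counts cannot be interpreted.

7. Where scans show specific signal above wild type, record expression and its site. Do not mark other regions as lacking polyPR, because they may hold protein that did not stain.

8. Where plate and scans are both negative, hold the cohort and check transcript, repeat integrity and assay sensitivity. Either the allele or the measurement could be at fault.

9. Where only the plate is positive, staining has missed the protein, though the result does not reveal how. Enter "expressed, localization unknown" and release the cohort.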